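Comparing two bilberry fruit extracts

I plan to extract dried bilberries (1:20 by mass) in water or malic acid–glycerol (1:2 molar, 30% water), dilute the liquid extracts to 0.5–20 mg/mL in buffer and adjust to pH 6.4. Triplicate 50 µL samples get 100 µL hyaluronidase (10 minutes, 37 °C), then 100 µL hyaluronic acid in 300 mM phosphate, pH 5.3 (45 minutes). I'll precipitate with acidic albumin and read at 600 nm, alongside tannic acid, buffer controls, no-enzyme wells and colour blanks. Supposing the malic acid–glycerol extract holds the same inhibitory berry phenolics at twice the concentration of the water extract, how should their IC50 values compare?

This turbidity assay works best with clean, dilute aqueous samples. It relies on the sample leaving the enzyme's pH and ionic strength alone, letting the albumin reagent acidify the mixture, and adding no haze of its own. Let's see whether our extracts qualify.

The main suspect is the malic acid–glycerol, which stays in the sample. At 20 mg/mL of liquid extract, we have roughly 6 mg/mL malic acid, or 44 mM, and 8 mg/mL glycerol. Unneutralized, that acid could disturb the enzyme during preincubation and pass for inhibition, but we have adjusted it to pH 6.4. What remains is about 15 mM malate during preincubation and 9 mM during digestion, beside at least 120 mM phosphate. That is a modest salt increment even at the top dose, and glycerol below 0.2% is negligible.

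Could malate instead buffer the precipitation step? We carry over about 2 µmol at most, against 30 µmol of phosphate, and the usual excess of acidic albumin reagent should absorb that with only a small pH shift. The no-enzyme wells, run with extract, would show any lost turbidity. A matched solvent-only series would cheaply confirm both points.

Finally, berry phenolics are coloured and can precipitate albumin. But our top dose represents only about 1 mg of dried berry per mL, so roughly a few micrograms of phenolics enter each well. We'd expect little haze from that, and the colour blanks handle the anthocyanin absorbance at 600 nm when read at the same final pH.

None of these effects looks large enough to obscure a twofold difference. The malic acid–glycerol extract should have about half the IC50 of the water extract, expressed as mg of liquid extract per mL, provided both curves cross 50% within the tested range. Expressed per amount of phenolics, the two values should be about equal.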